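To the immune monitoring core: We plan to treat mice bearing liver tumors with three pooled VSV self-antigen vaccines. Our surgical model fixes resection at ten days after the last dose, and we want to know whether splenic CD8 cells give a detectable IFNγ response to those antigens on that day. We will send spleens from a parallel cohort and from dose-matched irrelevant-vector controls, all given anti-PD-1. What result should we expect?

Thanks for your request. The usual objection, that anti-PD-1 can raise antitumor responses by itself, is met by giving it to your controls too.

We did pause over the lone early sample, since one quick look cannot separate delay from inability. A weakened bacteria-bursting enzyme, for example, looks dead in a short assay even though it works hours later. Pooled self-antigens can similarly be blank at day 10 and positive at day 30, which misleads anyone selecting antigens early.

Your responses may well rise later too, but you are asking what is present at surgery, and no later rise can change that. Expect low counts, possibly no higher than controls. Send the day 10 spleens as planned, and we will report net spots per million CD8 cells. If the groups match, "no detectable response at resection" is the right answer.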